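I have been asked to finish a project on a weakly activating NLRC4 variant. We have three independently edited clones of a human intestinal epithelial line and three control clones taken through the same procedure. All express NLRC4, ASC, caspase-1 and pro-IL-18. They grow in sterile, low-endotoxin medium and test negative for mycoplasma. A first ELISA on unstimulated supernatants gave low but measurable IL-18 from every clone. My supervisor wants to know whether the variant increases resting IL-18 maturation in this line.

My first question is whether anything besides the variant is pushing IL-18 up in the controls. In mouse intestine that would be a serious concern, because commensals induce enough IL-18 to cover a small genetic effect, and I would want germ-free animals next to the ordinary ones. These cultures have no microbiota, however. There is no microbial background to remove, so a straightforward comparison of edited and control clones will do.

1. I will seed all six clones at equal density and similar passage, using one batch of medium and mixing their positions on the plate. The variance in the first ELISA will guide how many independent runs I need.
2. I will change the medium, leave the cells unstimulated for a fixed interval, and collect supernatants and lysates. Wells containing only medium will serve as blanks.
3. I will measure LDH release, because dying cells spill precursor that some IL-18 assays detect.
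4. I will assay both genotypes on the same ELISA plate and normalize to total cell protein.
5. I will blot lysates and concentrated supernatants, one clone per lane, with recombinant mature IL-18 as a detection control. To claim more maturation, I need a stronger 18 kDa band, read alongside the 24 kDa precursor.
6. I will average wells and runs within each clone, then estimate the variant-minus-control difference with a confidence interval, using clones as the replicates.

If cleaved IL-18 is consistently higher in the edited clones, I will report an increase. If it is measurable and similar, I will report no detectable increase and state how large an effect the interval still allows. If I see only precursor, I will say that cleavage was below detection. The conclusion will apply to this cell line at rest, which is what I was asked about. I can seed the plates this week.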